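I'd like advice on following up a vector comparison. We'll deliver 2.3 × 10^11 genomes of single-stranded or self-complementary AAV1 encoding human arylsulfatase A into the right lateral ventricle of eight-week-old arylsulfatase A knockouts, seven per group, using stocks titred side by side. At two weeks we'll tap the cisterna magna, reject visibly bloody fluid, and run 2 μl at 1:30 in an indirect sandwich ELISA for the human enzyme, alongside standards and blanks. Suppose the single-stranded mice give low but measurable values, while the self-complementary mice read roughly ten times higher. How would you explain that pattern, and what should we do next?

I first wonder whether the antibodies bind something else in cerebrospinal fluid, which buffer blanks would miss. Knockouts have no endogenous enzyme, though, and this protein-poor fluid is diluted thirtyfold. Any shared background would compress the ratio, so it could inflate the low readings but couldn't create a tenfold difference.

Could tube walls adsorb proportionally more enzyme from weaker samples? They would have to take most of it, which seems unlikely with an ordinary diluent containing carrier protein and detergent.

I also consider titration, because self-complementary genomes can snap back and under-read in qPCR, causing overdosing even when stocks are titred together. That could contribute, but explaining everything would need roughly a tenfold error. If qPCR was used, especially near the hairpin, I'd confirm the titres on an alkaline gel.

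My reading is that the self-complementary vector really produces more secreted enzyme at two weeks, probably from ependyma and choroid plexus, because it bypasses second-strand synthesis. Single-stranded expression may still be rising, so I'd next compare the vectors at about eight weeks and several months, including untreated knockout fluid and monitoring antibodies against the human enzyme. I'd then measure brain enzyme activity, distribution and sulfatide to see whether the advantage brings better correction.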